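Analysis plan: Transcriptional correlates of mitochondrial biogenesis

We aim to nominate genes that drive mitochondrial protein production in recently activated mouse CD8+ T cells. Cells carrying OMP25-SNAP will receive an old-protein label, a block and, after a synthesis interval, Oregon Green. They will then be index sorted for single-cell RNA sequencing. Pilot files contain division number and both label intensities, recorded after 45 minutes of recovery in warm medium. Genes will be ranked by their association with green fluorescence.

The ranking will use fluorescence recorded immediately after washing. During warm recovery, mitophagy removes green signal, fastest in cells with little old label. Ranking on the pilot values could therefore present clearance genes as repressors of synthesis, even with uniform timing.

After labeling with 5 µM Oregon Green for 30 minutes at 37°C, we will wash three times in cold buffer (five minutes, 4°C) and sort chilled cells at once. Tagged cells must clearly exceed tag-negative and freshly blocked controls. Failing that, we will add washes or lower the dye concentration.

Separate aliquots will receive 20 nM bafilomycin A or vehicle directly after labeling and be read after 30, 60 and 120 minutes at 37°C. For each division and old-label subset, S(t) will be median fluorescence minus the time-matched tag-negative median, and retention will be S(t)/S(0). Dimming that bafilomycin reduces will be attributed to clearance.

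Because initial fluorescence still reflects earlier turnover, candidates enriched in poorly retaining subsets will be flagged for independent validation.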